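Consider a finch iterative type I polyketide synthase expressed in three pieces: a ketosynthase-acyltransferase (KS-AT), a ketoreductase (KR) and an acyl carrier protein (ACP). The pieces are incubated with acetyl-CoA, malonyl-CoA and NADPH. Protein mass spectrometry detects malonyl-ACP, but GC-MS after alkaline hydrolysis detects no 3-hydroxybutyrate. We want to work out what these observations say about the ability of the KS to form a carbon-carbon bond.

Start from what a peak requires. The carrier must be loaded, the KS must be primed, the two must meet productively, condensation must occur, and the KR must reduce the product. Failure anywhere gives the same blank trace. Malonyl-ACP establishes only the first requirement.

Priming can be checked by mass spectrometry, and reduction by supplying acetoacetyl-ACP. That leaves contact and catalysis confounded. Adjusting time, temperature or linker length retains the same docking surface, so it may never separate them.

It follows that the carrier itself should vary from the outset. Type II carriers evolved to find untethered partners, making *E. coli* holo-ACP a reasonable choice. Assay each carrier at 100 µM holo protein with 5 µM each of KS-AT and KR, verifying loading for both.

Product with only the bacterial carrier, lost when the catalytic cysteine is mutated, demonstrates catalysis and implicates the excised ACP. Poor contact remains an unproven explanation, and evidence for such rescue is sparse.

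Finally, both reactions share the KS fragment. Two blanks therefore call for testing the intact enzyme.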